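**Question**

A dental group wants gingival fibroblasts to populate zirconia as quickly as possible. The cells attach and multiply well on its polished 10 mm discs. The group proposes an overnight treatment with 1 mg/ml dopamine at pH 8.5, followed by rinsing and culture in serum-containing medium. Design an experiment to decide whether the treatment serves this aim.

**Model answer**

Populating a surface involves successive processes, settling and then dividing. An intervention can favour the first and hamper the second, so one snapshot can rank surfaces wrongly. An early assay here could endorse discs that end up with fewer fibroblasts.

On other growth-supporting materials, substantial polydopamine alone can raise viability signal for roughly 12 hours but lower it over 24–72 hours. Contact slows proliferation without changing activity per cell, an unexplained effect that free polydopamine lacks. Evidence across laboratories is inconsistent, and zirconia needs its own test.

Seed coated and bare discs sparsely, and assay at 6, 24, 48 and 72 hours, using cell-free blanks. Express each signal relative to its time-matched bare control. Use DNA to obtain cell number and activity per cell, and EdU to assess division. Recommend the treatment only if its advantage in numbers persists.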